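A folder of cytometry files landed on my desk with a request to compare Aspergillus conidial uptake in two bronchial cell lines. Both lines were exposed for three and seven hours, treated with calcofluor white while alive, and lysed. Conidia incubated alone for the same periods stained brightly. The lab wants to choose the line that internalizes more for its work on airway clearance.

Each conidium's signal depends both on whether dye reaches it and on how well its wall binds dye. Engulfment blocks access, but epithelial cells can also reduce staining of conidia that stay outside, possibly by arresting germination. Our bright controls never experienced that influence. Most conidia could look internal when few are, and I might simply pick the line that dims them more. The evidence for this effect comes from a narrow range of material, so I will check whether plainly external conidia stain brightly on each line.

For the comparison itself, I will add prelabeled conidia under identical serum conditions, fix at both times, and apply fluorescent wheat germ agglutinin at 5 µg/mL for 30 minutes. Confocal z-stacks from the top to the bottom of the cells will show which conidia are completely enclosed. I will classify 100–200 cell-associated conidia per well in triplicate wells, across three independent experiments. The choice of line will rest on 100 × internal / (internal + surface-bound).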